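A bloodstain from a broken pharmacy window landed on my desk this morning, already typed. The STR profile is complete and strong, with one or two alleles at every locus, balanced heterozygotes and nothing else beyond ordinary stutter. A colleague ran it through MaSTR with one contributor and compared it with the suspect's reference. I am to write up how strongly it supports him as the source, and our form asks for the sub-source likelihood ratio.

Does it matter which MaSTR figure I copy? It would in a mixture, where the "sub-source" Simple LR ignores position between loci and can put non-contributors above 1 if an extra person is modelled. There I would need the Overall LR, which averages whole-profile LRs over positions. But this stain plainly comes from one person and was modelled that way. With only one position, both calculations reduce to the same product of locus LRs. I will enter the sub-source value on the form and send it for routine review.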